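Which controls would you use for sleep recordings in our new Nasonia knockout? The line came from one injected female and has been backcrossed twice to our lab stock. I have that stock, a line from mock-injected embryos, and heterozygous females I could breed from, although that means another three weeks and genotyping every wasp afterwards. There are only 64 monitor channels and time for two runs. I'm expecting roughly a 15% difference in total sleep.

Use wild-type siblings from the heterozygous females. After two backcrosses, roughly a quarter of the founder's background may remain, and background or rearing alone could shift sleep by 15%, so the three weeks are well spent.

1. Set up eight to ten virgin heterozygous females. Their offspring will all be haploid males, half knockout and half wild type, reared in the same hosts.

2. Fill all 64 channels with age-matched sons in each run, spreading families across monitors. Genotyping afterwards gives you blinding for free.

3. Record at 25°C in a 12:12 light cycle, discarding the first day and analysing the next four or five. Compare activity while awake too, since sluggishness can look like sleep.

4. Freeze wasps in plates matching the channel map, and analyse genotype with run and mother in the model.

After losses, about 55 per genotype gives roughly 80% power for your difference if the standard deviation is 28% of the mean. Skip the stock and mock-injected line, which take channels without matching the background.

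If you need females, cross heterozygotes to knockout males and compare knockout with heterozygous sisters, accepting that this underestimates the effect if one copy already changes sleep. Either design leaves closely linked variants uncontrolled, so confirm a positive result eventually with a second allele.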